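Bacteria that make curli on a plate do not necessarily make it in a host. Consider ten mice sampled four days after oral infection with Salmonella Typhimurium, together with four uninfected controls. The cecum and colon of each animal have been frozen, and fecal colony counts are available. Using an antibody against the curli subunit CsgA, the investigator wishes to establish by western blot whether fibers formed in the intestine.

The single formic acid treatment used for cultures can leave virtually all detectable tissue curli in the gel well, making a positive animal appear negative. Tissue should therefore receive three complete treatments.

Grind it under liquid nitrogen and boil 50 mg in 500 µL of SDS sample buffer for 10 minutes. Centrifuge at 25,000 × g for 5 minutes and wash the pellet twice with water. In a fume hood, suspend it in 500 µL of 90% formic acid. Freeze at −80°C for 1 hour, then lyophilize for 24 hours in acid-compatible equipment. **Perform the acid, freezing and drying sequence three times, using fresh acid.** Take up the residue in 50 µL of sample buffer, centrifuge, and immediately load 20 µL unboiled.

Transfer with the wells attached. Released CsgA runs at about 15–17 kDa and twice that. Signal found only in the well, and absent from uninfected controls, calls for further rounds. Because the supporting evidence is limited, three rounds may be incomplete, and negatives should be weighed against colony counts.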